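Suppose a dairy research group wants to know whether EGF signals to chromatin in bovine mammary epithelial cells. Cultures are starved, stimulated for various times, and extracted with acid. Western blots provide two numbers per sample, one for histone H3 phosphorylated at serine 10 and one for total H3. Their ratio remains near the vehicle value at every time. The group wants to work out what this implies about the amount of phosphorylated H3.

Consider two phosphorylated fractions of H3: P carries S10ph alone, and D also carries dimethylated lysine 9. Ignoring other forms, the normalized signal is

S = aP + bD,

where a and b are detection efficiencies. For many H3S10ph antibodies, dimethylation makes b nearly zero, giving ΔS ≈ aΔP. A constant S then says nothing about D.

In starved human fibroblasts, D is a few times P and carries the detectable EGF increase, so the discarded term can hold the whole response. Loss of H3K9me2 cannot recover it, since that pool is hundreds of times larger.

We therefore need a second measurement, T = cD. An H3K9me2S10ph antibody supplies it, provided it binds the doubly modified peptide but not unmodified, K9me2 or S10ph peptides.

Measure S and T on parallel blots within their linear ranges, normalizing to total H3. Match cell cycle profiles, because mitosis also raises D. Then

T / mean(T in vehicle) = D / mean(D in vehicle).

Treat S likewise. Since a and c are unknown, never add or compare the raw intensities.

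Published findings are inconsistent, so determine both fold changes before deciding how bovine cells behave.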